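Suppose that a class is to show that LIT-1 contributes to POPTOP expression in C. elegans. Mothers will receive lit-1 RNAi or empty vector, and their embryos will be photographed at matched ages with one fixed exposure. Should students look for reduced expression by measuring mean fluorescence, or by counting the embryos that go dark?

Lethality might seem an obstacle, but these embryos need not hatch to be scored.

The exercise does assume that a synthetic target falls when an activator is removed. That can fail if the target follows the abundance of its transcription factor. In the L4 gonad, LIT-1 loss can brighten POPTOP, perhaps through retained POP-1, so pathway assignments there need localization and fate.

That reversal depends on tissue and stage, however. In embryos, maternal lit-1 RNAi partly dims the reporter, and the conventional expectation applies. Because the dimming is partial, counting dark embryos could miss it. Students should measure background-subtracted intensity, divide by the control mean, and expect a value below one. Results vary among laboratories, and this ratio itself checks the direction.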